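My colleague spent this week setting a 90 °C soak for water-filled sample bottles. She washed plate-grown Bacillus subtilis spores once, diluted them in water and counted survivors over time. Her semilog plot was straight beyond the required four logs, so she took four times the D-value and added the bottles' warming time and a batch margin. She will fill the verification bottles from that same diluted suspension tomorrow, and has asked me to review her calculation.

Approve the calculation and run the verification as planned. A D-value becomes misleading when, for example, it comes from gradient-purified spores and is applied to a lightly washed challenge. The less thoroughly cleaned spores tolerate wet heat for longer, especially if grown on plates, and sharing a harvest does not remove the gap.

Her curve and her bottles, however, use a single once-washed suspension. Whatever resistance goes with that level of cleaning is already included in her slope. The liquid, spore density and temperature also match, so neither a purified comparison nor an extra allowance for crudeness is needed.

Her arithmetic is appropriate too. The plot is straight across the whole target range, which makes D = −1/slope and a four-log time of 4D valid. She has already allowed for warming and batch variation.

She should place a test bottle at the coldest spot in a full load and plate enough of its contents to demonstrate a ten-thousandfold reduction. The washing procedure belongs in her record, so that any later change prompts a new curve.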